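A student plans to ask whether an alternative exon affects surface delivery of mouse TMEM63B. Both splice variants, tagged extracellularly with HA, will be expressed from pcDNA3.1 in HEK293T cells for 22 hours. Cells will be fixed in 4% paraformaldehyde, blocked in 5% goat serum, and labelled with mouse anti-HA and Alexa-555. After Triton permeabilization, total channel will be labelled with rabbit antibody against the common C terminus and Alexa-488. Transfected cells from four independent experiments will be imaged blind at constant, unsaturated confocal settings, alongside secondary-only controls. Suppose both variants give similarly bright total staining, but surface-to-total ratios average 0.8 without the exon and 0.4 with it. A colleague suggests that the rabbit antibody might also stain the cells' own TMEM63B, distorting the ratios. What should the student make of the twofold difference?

Each transfected channel either stays in internal membranes or reaches the surface, where HA is accessible before Triton. Both pools then contribute to the C-terminal signal. Any host TMEM63B recognised by the rabbit antibody adds only to this denominator, since it lacks HA.

That contribution is probably small beside pcDNA3.1-driven expression in HEK293T cells. Moreover, the host is the same and total staining is similar, so it would lower both ratios by about the same factor. To create a twofold difference, it would have to supply roughly half the total signal for one variant and almost none for the other. Neighbouring untransfected cells will show its actual size.

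Fixation can also let some anti-HA reach internal channels. However, the tag on those channels faces the organelle lumen, behind a second membrane, and modest leakage shared by both variants would tend to narrow the gap.

The student should conclude that the exon roughly halves the fraction of channel at the surface in these cells. The ratios are relative, because the antibodies and fluorophores differ, so they do not mean that 80% and 40% is on the surface. Whether the exon slows export or speeds internalisation is a separate question.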